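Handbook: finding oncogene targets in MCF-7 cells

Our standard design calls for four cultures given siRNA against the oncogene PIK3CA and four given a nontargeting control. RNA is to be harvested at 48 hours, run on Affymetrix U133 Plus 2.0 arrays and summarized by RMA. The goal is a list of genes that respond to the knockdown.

RMA values can retain intensity-dependent skew, which produces false and missed targets when it differs among arrays.

1. Plot log2 difference against average, between groups and for each array against the trimmed-mean profile, to expose bending.
2. If bending appears, choose the 5,000 probe sets most constant in rank across all eight arrays, enough for smooth fits.
3. Fit lowess to those points separately for each array, since skews differ, and subtract the curve throughout.
4. Call targets only now, because correction can transform the list. Use adjusted values unless the original plots were flat.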